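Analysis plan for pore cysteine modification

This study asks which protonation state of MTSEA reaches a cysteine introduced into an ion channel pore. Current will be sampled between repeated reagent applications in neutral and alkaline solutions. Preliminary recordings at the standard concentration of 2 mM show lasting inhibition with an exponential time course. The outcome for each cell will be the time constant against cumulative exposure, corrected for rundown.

Both 0.1 and 2 mM will be tested at every pH. A pH comparison alone is ambiguous, because slow cysteine exposure could cap the rate, blunting the effects of both reagent concentration and thiolate fraction.

Charged and neutral concentrations will be calculated from measured pH, using a pKa of 8.5. For each species, we will fit τ = τmin + b/C, estimating τmin freely because such a floor is not established for this site. We will favor the species giving one rising line with correctly ranked conditions. Bimolecular scaling will be used only if τmin is negligible.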